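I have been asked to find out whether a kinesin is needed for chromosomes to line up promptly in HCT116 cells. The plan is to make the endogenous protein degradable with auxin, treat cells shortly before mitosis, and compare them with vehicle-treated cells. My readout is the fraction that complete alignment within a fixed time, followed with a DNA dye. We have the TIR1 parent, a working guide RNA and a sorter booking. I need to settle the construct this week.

Most people would grab the degron-mClover cassette, sort green cells and watch the signal vanish. That would show me depletion, but it would not show that the motor worked beforehand. If mClover partly disables it and prompt alignment needs nearly full activity, both dishes will align poorly and their difference could disappear. Auxin might still stop colony formation, so that would be no reassurance.

I am imaging DNA, so the kinesin has no need to glow. I will fuse only a linker, a minimal degron and HA. The sorter booking can go to cells transiently expressing fluorescent Cas9, which I will clone and genotype. An HA immunoblot time course will set the treatment length.

I will film the parent and tagged line, each with and without auxin, in three biological replicates. Tagging cost is 1 − (tagged vehicle/untreated parent), and depletion effect is 1 − (tagged auxin/tagged vehicle). I want the first near zero and the parent unaffected by auxin.

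Smaller is a sensible default on limited evidence. If my clone starts out impaired, I will move the tag.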